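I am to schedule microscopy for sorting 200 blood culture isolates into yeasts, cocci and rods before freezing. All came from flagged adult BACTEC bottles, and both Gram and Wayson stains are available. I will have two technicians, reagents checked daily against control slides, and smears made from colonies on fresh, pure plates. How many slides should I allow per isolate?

Tired reagents are the obvious worry, but the daily controls cover that.

Two stains that both need cells on the slide do give me pause, since a common requirement lets the same cases slip past twice. With bottle broth, yeasts, mostly Candida albicans, can make up about half of what both miss, possibly because sparse or clumped cells never enter the drop. Miss rates then need estimating by group and stain.

But that concerns finding organisms in broth. My smears start from visible colonies, which supply yeast or bacterial cells in abundance, and Gram staining of fresh colonies is the textbook way to see their shape.

I will book one Gram slide per isolate, 100 per technician, with the usual daily controls. Yeasts need no extra replicates or second stain.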